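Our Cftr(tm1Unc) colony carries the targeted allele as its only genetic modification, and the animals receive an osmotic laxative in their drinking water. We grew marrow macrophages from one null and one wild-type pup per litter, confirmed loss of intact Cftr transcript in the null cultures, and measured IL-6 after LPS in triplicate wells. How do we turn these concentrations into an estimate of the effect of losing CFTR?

Each concentration arises from a litter's baseline response, multiplied by a genotype effect and by animal and well variation. That genotype effect represents CFTR loss provided nothing replaces the protein. In gut-corrected mice, macrophages express the human rescue transgene, which undermines this condition. Here the targeted allele is the only modification, so no human CFTR is available and the ordinary comparison holds.

Average each animal's wells, then calculate d = ln(null) − ln(wild type) within each litter, which cancels the shared baseline. Report exp(mean d) as the fold change, with the back-transformed paired t interval.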